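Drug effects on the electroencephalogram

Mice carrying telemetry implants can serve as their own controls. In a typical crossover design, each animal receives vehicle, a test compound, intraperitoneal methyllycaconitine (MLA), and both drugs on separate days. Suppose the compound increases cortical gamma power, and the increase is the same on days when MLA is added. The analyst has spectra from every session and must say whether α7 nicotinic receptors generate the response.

A brain signal can reveal receptor blockade only to the extent that the blocker occupies receptors in the brain. Injected MLA largely stays outside, and 10 mg/kg may cover only around a sixth of the α7 sites. Under simple competition, occupancy f multiplies the agonist concentration needed by 1/(1 − f), here about 1.2. Gamma power could therefore look unchanged even if α7 drives it, and the precision of a crossover cannot repair that.

Repeat the sessions with a blocker that nearly saturates brain sites. NS-6740, at 10 mg/kg under the skin, can cover about 98%, for a shift near fiftyfold. Occupancy data are sparse and MLA does work in some laboratories, so check your own conditions by comparing specific forebrain radioligand binding in separate blocker and vehicle animals at the recording time.

Establish in vitro that the blocker inhibits the compound at α7 and spares its other targets. Then use a low effective compound dose, adding sessions for the blocker alone and against a known α7 agonist. A surviving response counts against α7 only after blockade is verified.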